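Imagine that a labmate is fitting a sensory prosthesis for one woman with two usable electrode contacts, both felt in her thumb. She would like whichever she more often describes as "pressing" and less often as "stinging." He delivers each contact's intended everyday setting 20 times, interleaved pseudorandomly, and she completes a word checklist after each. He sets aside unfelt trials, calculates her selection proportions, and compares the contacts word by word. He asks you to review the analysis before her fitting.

His analysis suits the question, and he should go ahead with it.

Matching word against word causes trouble when the aim is to learn whether several people's sensations change at the same places. People tick different words for the same stimulation, so a change they share can land in different columns. In that case, one calculates distances between stimuli for each person and correlates them across people.

Here, every tick comes from the same woman, and her request concerns two particular words. The "pressing" column at the first contact and the "pressing" column at the second both record her own use of that term. A distance would tell him how far apart the contacts are in her descriptions, while discarding which one stings.

He can finish the work as follows.

1. He should keep a row for each contact and a column for each word, with the number of felt trials alongside. As usual, a setting unfelt on more than a quarter of presentations is left out.
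2. Each cell should hold the number of felt trials on which she ticked the word, divided by all felt trials for that contact. The rows need not sum to one, since she can tick several words at once.
3. For each word, he should subtract the second contact's proportion from the first's. A positive difference for "pressing" and a negative one for "stinging" favor the first contact, and the reverse favors the second.
4. He should show her the paired proportions, with those two words at the top, so that she can see how large the differences are.

If one contact does better on both words, he should recommend it. If they are close, or the one that presses more also stings more, he should let her feel both again and fit the one she prefers.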